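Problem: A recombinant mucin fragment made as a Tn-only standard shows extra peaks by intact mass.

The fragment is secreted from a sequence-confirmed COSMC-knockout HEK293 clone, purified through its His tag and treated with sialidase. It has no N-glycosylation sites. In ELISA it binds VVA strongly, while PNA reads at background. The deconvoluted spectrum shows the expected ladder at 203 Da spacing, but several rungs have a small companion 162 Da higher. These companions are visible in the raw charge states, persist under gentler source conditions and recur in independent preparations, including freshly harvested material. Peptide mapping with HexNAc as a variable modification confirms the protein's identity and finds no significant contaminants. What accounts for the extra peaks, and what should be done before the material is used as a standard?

The extra 162 Da is a hexose, most likely galactose on Tn, making core 1. COSMC is only the chaperone, so the intact synthase, C1GALT1, may retain slight activity, and PNA ELISA can miss minor core 1. This isn't seen in every COSMC knockout, so confirm it in yours. Your HexNAc-only search would have missed all three candidates:

1. Residual core 1. If confirmed, remake the standard in a C1GALT1 knockout and verify the product. Recloning is unlikely to help.
2. Glycation of lysines or the N-terminus occurs in high-glucose medium, so even fresh harvests carry it. Lower the glucose and harvest earlier.
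3. Hexose can be attached directly by enzymes that don't need COSMC. Suspect C-mannosylation if your fragment includes a CysD domain or its tryptophan motif, and O-mannose is also possible. Mutate or trim the site.

First, re-search your map allowing HexNAc and HexHexNAc (+365.1322 Da) together on Ser and Thr, with enough modifications to fill every site. Include Hex on Lys, the N-terminus, Trp, Ser and Thr, with extra missed cleavages because glycation blocks trypsin. Core 1 gives an ion at m/z 366.140, glycation successive water losses, and C-mannose a 120 Da loss. Localise with EThcD.

Then repeat the intact mass after O-glycosidase, with asialofetuin as a digestion control. Only core 1 companions should disappear, in which case this treatment also cleans up the batch, though it leaves those sites bare.

Hold off calling it Tn-only until the hexose is assigned and quantified. Minor, documented glycation is usually acceptable for binding assays. For a mass standard, remake glycated material or try boronate depletion, then recheck.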